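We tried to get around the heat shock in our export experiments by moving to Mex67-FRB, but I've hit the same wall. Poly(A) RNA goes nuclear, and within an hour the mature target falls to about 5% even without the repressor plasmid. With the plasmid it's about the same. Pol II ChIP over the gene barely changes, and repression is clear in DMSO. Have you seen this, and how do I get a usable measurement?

Your target has most likely hit a floor caused by the export block itself. The nuclear exosome can degrade retained mRNA, at least partly because accumulating poly(A) RNA sequesters the protective factor Nab2. Meanwhile, the existing cytoplasmic pool decays without replacement. That fits your unchanged Pol II ChIP and explains why avoiding heat did not help. Equal signals at 5% cannot tell you whether repression needs export.

I would stabilise the retained RNA by deleting the exosome nuclease gene RRP6 in your Mex67-FRB strain. Rescue varies and may not carry over from mex67-5 to anchor-away, so check that the empty-vector target recovers in rapamycin and that FISH still shows retention. Recheck repression in DMSO too, because the repressor may use that same machinery. Co-anchoring an exosome subunit avoids the chronic defects of an rrp6 deletion. If recovery is poor, try Nab2 overexpression or consider another nuclease, such as Rat1.

Sample both strains at 0, 5, 10, 15, 20, 30 and 60 minutes after adding 1 µg/ml rapamycin, with and without repressor, alongside DMSO controls and in triplicate. Take the earliest time when old mRNA has largely cleared but the empty-vector target could still show a severalfold drop. Use random-primed RT-qPCR for precursor and mature RNA separately, normalised to SCR1 or spiked S. pombe cells, since ACT1 will fall too. Check with a dilution series and no-RT controls that 5% is above assay background. Calculate repression as 1 − (mature RNA with repressor / mature RNA with empty vector), matching strain, treatment and time.

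Early samples still contain mostly RNA made before the block, so to measure early, use a 2 to 5 minute 4-thiouracil pulse, starting about 10 minutes after rapamycin. Use low-uracil medium and include an unlabelled control and a labelled spike-in. Comparing new RNA with and without repressor then tests its action during the block. An inducible reporter switched on just after rapamycin is a simpler alternative, although its RNA will face the same decay.

Should no window emerge, leave export intact and compare versions of the repressor confined to the nucleus or cytoplasm, which asks where it acts without destroying the target.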